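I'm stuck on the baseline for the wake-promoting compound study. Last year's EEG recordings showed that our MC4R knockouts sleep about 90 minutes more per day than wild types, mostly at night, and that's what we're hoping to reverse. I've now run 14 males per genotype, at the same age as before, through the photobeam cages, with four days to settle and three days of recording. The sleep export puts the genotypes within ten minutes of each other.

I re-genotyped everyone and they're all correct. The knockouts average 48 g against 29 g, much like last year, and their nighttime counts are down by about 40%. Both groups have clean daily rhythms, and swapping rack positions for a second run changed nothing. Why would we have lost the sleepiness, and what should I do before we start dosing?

You probably haven't lost the sleepiness. Last year you measured it by EEG, whereas the beams only score stillness. That can erase the excess sleep of diet-induced obese mice despite lower night counts, and the same is likely in your 48 g knockouts. The reason is uncertain, but shifting in a large sleeper may trip beams, and quietly awake wild types can be scored as asleep.

Before dosing, I would do the following:

1. Compare dark-phase sleep alone, then rescore without repeated breaks of a single beam. If the gap returns, the export was probably hiding it. If it doesn't, even at other inactivity cutoffs, they may still be sleepy.
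2. Film about four mice per genotype under infrared alongside the beams, to see which is being misscored and whether beam height needs adjusting.
3. Either way, confirm the baseline with EEG/EMG, sizing the groups from last year's variance (often 8 to 10 each). Allow two weeks for recovery, then record for 48 hours, with simultaneous beams if possible. Keep normal bedding and nesting material, and check that weights hold with tethering.
4. If EEG also shows no gap, compare temperature, diet, housing and tethering with last year's conditions.

Report the beam data as locomotor activity. Keep EEG as the efficacy endpoint even if rescoring helps, because a compound that merely increases movement will look wake-promoting on beams. The same implanted mice can go into a vehicle and drug crossover, dosed at lights-off to target their excess sleep.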